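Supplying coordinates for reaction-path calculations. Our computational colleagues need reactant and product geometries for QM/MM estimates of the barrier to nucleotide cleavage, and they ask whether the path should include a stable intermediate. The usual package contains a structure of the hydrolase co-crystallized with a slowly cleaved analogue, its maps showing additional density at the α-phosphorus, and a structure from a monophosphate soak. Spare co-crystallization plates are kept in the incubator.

The monophosphate in this package was added from a bottle. It may therefore be relaxed, whereas product formed in the crystal can retain its post-inversion pose without ordered metal or leaving group. The wrong choice can give the calculation both a misplaced endpoint and a spurious intermediate.

1. Age the spare plates without topping up the analogue, so that substrate runs out. Sample several ages, because solution rates may not apply.
2. Accept crystals whose omit maps have lost the β- and γ-phosphates but keep a sharp monophosphate. This establishes a product-only state independently.
3. Build that phosphate from ligand-free phases in several crystals, to limit model bias.
4. Overlay aged and soaked structures on the original map and see which places an oxygen in the additional density. The distinction rests on one enzyme, and matching poses are interchangeable.
5. Refine substrate and aged product as tetrahedral species with occupancies totalling one. If the peak clears and the leaving group is correspondingly weak, the data do not require an intermediate.
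6. Send the aged pose as the best guide to the immediate product, flagging any missing metal and leaving group, which the modellers must restore.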